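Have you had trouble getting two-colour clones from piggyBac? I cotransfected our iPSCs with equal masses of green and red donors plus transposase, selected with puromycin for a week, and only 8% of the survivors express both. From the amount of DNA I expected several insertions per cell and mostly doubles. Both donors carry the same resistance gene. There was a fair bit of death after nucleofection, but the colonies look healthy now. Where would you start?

I'd start by giving the donors different resistance genes, because puromycin currently rewards a single insertion of either. Your 8% suggests most survivors have just one, which is plausible after a harsh nucleofection, as only a tiny share of the DNA integrates. Swap one to blasticidin and select with both, typically around 0.5 µg/mL puromycin and 5 to 10 µg/mL blasticidin, after a kill curve.

If you only need a few clones, though, 8% is plenty. Sort the doubles about two weeks after nucleofection, once free plasmid has gone, and plate in CloneR or CEPT.

Before repeating, compare green-only and red-only counts. A strong skew points to a larger donor or poorer prep, so match molar amounts and use endotoxin-free DNA. Balanced singles suggest low integration, so pretreat with ROCK inhibitor, use hyperactive transposase at about 3:1 donor to transposase, and wait 48 to 72 hours before selecting.

Silencing is the other candidate, especially with CMV promoters or many resistant but dark cells. PCR for both reporters in sorted singles will tell you. If the dark reporter is present, switch to CAG.

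Should doubles remain scarce, put both colours in one transposon, linked by 2A. Whichever route you take, karyotype the final clones and confirm that both colours survive differentiation.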